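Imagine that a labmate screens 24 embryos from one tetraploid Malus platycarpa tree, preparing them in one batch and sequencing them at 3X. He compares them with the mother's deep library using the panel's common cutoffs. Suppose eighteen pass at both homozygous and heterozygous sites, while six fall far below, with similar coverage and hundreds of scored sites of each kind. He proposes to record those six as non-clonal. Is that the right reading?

Yes, it is. A common cutoff misleads when a mother's genotype yields so much error at low coverage that even her own DNA fails against her deep library. That happens in some tetraploid apples, including this species, and it makes true clones look outcrossed. Had the whole family fallen short, he would have needed low-coverage replicates of the mother before interpreting the failures.

Here, eighteen siblings from the same preparation pass both cutoffs. They show that this mother's genotype can reach the ordinary standard with these libraries, this reference and this pipeline. The six low embryos have comparable coverage and plenty of sites, so a family-wide loss of matching does not explain them. A separate, looser baseline would solve nothing and could let non-clonal embryos through.

Cutoffs set at the fifth percentile do miss about 5% of clones each, which would matter for an embryo just under the line. These six are far beneath it. He should keep the common cutoffs and report eighteen putative clones and six non-clonal embryos.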